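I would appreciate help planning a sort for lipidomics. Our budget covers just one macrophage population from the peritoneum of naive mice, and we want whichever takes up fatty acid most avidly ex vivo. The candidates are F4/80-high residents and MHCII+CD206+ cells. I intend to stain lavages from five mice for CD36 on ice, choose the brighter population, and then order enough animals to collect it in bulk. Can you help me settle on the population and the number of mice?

Plan around the MHCII+CD206+ cells, and use your five mice to measure uptake. Choosing by CD36 would spend your budget on the wrong population. In naive peritoneum, the residents are brighter for surface CD36, but the MHCII+CD206+ cells take up more of the fluorescent fatty acid BODIPY C16.

1. Keep the lavages separate and count the cells in each. Set aside two aliquots of one million cells per mouse, and wash them in pre-warmed RPMI.
2. Resuspend one aliquot in 200 µl RPMI containing 0.5 mM BSA and 5 µM BODIPY C16. Give the other the same medium without the dye.
3. Hold both at 37 °C for 20 minutes.
4. Wash twice using cold PBS supplemented with 2% FBS and 2 mM BSA.
5. Stain for viability, F4/80, MHCII and CD206, along with your usual lineage markers, and go directly to the cytometer.
6. Calculate each population's uptake as its median fluorescence with dye minus its own median without dye. Compare the two populations as a pair within each animal, and select the one with the higher uptake.
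7. Estimate that population's yield per mouse by multiplying its frequency among live cells by the total live cell count. The MHCII+ cells are much scarcer than residents, so an order based on resident numbers would leave you short.
8. Ask the lipidomics facility how many cells it needs per sample. Divide that by the yield per mouse, allowing for losses during sorting, and multiply by the number of replicates.

Order that many mice. On collection day, use fresh cells that have never seen BODIPY C16, stain the subset markers on ice, and sort the population you selected by measured uptake.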